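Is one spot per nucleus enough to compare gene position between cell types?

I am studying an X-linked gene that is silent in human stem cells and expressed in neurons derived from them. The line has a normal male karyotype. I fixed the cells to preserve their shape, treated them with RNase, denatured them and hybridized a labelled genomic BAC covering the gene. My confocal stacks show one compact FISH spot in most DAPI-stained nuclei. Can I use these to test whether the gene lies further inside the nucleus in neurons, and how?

The detail that matters is that you digested the RNA and denatured the cells before applying a genomic probe. Your spot is the DNA locus, and a male line has one X chromosome, so one spot is what you should see.

A lone spot needs more scrutiny when it comes from RNA FISH and is used as a substitute for an allele. Transcripts can build up at a distance from their gene, so that use requires RNA and DNA detection in the same nuclei to show that they coincide. You have labelled the gene directly and can proceed with an ordinary position analysis.

1. Confirm the voxel dimensions and work in micrometres, since the z-step usually differs from the pixel width.
2. Segment each nucleus in 3D from DAPI. Exclude mitotic cells and nuclei that are truncated or cannot be separated from their neighbours.
3. Segment the FISH signal and find its intensity-weighted centre. A close doublet can represent a replicated locus, so adopt one rule for these, such as using the midpoint, and apply it throughout.
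4. Find the closest point on the nuclear surface and calculate d = √(Δx² + Δy² + Δz²) between that point and the spot centre.
5. Record nuclear volume and shape, because both can change with differentiation. To allow for this, compare each distance with those of random points placed within the same nuclear mask. The fraction of points lying closer to the edge gives a useful normalized depth.
6. Plot raw and normalized distributions for both cell types. Compare them across independent differentiations, treating each differentiation as a replicate.

If depth is consistently greater in neurons, you can report that the locus lies further inside the nucleus in the cell type that expresses it.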